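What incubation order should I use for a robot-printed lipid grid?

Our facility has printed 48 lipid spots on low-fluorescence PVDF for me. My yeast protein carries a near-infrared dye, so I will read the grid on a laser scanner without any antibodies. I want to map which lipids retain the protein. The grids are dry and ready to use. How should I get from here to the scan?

Lipid head groups protrude less than about 1.5 nm, so a bulky blocker applied first may cover them. That mechanism is unproven, but pre-blocking can cost you real spots, and a scanner cannot recover binding that never happened. Dilute your labeled protein to 1–5 µg/mL in newly made PBS with 3% BSA and 0.1% Tween 20, then lay the dry, unblocked grid in it. Rock in the dark for 1.5 hours at room temperature, wash four times for 10 minutes, and scan. Verify the benefit on your setup by scanning a pre-blocked grid with matching protein exposure.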